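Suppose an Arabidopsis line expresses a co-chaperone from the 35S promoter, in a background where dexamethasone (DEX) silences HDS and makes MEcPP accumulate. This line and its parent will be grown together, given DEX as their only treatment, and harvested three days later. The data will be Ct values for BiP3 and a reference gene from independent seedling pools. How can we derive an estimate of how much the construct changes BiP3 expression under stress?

Each PCR cycle roughly doubles the product, so y = Ct(reference) − Ct(BiP3) measures log2 relative expression. The parent's mean reflects the stress response, and the overexpressor's reflects that response plus the construct's effect. Subtraction leaves the construct's effect.

An estradiol-induced transgene would introduce another term, because estradiol itself dampens MEcPP-triggered BiP3 induction. Removing it would require the stressed parent with and without estradiol. Here, 35S drives expression and both lines receive only DEX, so that term never enters.

Calculate mean y(overexpressor) − mean y(parent), and report it with a two-sample confidence interval.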